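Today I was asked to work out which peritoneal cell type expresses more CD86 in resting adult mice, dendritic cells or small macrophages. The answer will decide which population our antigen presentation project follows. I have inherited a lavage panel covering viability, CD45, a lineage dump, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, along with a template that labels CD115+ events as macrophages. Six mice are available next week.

Before comparing medians, I need to know whose fluorescence I am measuring. The template worries me because the F4/80-low MHCII+ CD115+ CD11c+ population contains apparent conventional dendritic cells alongside monocyte-derived macrophages. Pooling them could hide a CD86 difference, and I would also be describing only some of the dendritic cells.

Could CD64 rescue it? It cannot, and CD206 does only part of the job. I need RELMα, which means fixing and permeabilizing after cold surface staining. A fluorescence-minus-one tube, treated the same way, will give me the cutoff.

Within F4/80-low MHCII+ cells, I will merge RELMα+ double positives with all CD115+ CD11c− cells as macrophages. RELMα− double positives will join CD115− CD11c+ cells as dendritic cells, unless Ly6C suggests they are maturing monocytes. Then I can take CD86 medians mouse by mouse.

The dendritic identity is inferred from little evidence, so I will also display that subset separately and suggest checking its Flt3L dependence. I must warn the team that these fixed cells cannot go into live presentation assays.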